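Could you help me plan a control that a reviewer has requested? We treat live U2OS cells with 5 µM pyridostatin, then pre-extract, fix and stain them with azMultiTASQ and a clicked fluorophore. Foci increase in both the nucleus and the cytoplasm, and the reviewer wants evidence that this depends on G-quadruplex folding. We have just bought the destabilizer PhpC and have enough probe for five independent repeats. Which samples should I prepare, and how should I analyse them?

Most people would put pyridostatin beside pyridostatin plus PhpC and look for fewer foci. That could give you a false negative. In cells prepared like yours, PhpC on its own can push counts up, modestly in nuclei and around fourfold or more in cytoplasm. What you should look for is a smaller pyridostatin-induced rise, starting from a PhpC-only sample.

First, try lowering your pyridostatin to 2 µM, and keep the lowest subtoxic dose that consistently adds foci. PhpC is a weak binder, and too much stabilizer may overwhelm it.

Then prepare four coverslips per repeat: vehicle (V), pyridostatin (L), PhpC only (P) and both (PL). Put 20 µM PhpC on an hour ahead of the pyridostatin, and continue for another four hours. After pre-extraction and fixation, give them an hour in 20 µM azMultiTASQ and perform the click reaction.

Count the two compartments separately, leave out nucleoli, and use the same thresholds for all coverslips in a repeat. You may have to draw cell borders yourself where untreated cytoplasm is dim.

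Use each repeat's means to work out L/V, PL/P and R = (PL/P)/(L/V). Test your five log R values against zero. You can claim suppression if pyridostatin clearly works alone and R falls below one, provided that the absolute gain, PL − P, is also smaller than L − V and the spots are not too crowded to count. Show the reviewer P/V too, and do not rest your case on PL being statistically indistinguishable from P.

Finally, run the four treatments with γH2AX staining, for which you may need about 10 µM pyridostatin. I would expect little change from PhpC alone and a partial blunting of the ligand response.

The imaging evidence for this approach is sparse and noisy, and other probes can show a fall with PhpC. Your own P coverslips will tell you what happens in U2OS cells.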